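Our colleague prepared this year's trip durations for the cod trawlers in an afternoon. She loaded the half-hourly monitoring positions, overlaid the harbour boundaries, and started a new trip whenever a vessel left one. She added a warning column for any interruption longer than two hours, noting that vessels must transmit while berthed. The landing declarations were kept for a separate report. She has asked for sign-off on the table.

Cutting at harbour boundaries is customary, but it needs berth records that roughly one trip in eight can lack at an end, whatever the rules. Her warnings leave those trips merged or mistimed.

Before sign-off, she should calculate each interruption minus the sailing time into harbour and out again. Where a vessel went dark approaching, resurfaced departing and had time to berth, she should split the trip, using limits tuned on each harbour's known trips. The declarations should corroborate these calls. Each new endpoint then comes from travel time between the dock and the adjacent position.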